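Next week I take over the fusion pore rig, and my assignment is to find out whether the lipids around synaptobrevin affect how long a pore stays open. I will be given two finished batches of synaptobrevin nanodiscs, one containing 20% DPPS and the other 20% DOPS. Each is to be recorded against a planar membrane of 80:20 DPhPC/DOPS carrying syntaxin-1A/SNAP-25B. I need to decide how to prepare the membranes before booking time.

DPPS catches my eye, because painting begins with lipids dissolved in decane, and people who have handled this saturated lipid find that it does not dissolve there. That matters whenever DPPS has to be part of the planar membrane. Replacing it with DOPS changes the chain packing, so such an experiment calls for drying an aqueous suspension over the aperture, rehydrating it and resealing with decane, for test and control alike.

So which of my lipids actually have to go into decane? Only DPhPC and DOPS do. The DPPS is already assembled into nanodiscs, which I will add in buffer after the membrane has formed. It is never part of the painting solution, and I am not replacing it with anything. Both batches will meet the same target membrane, made from a mixture that paints well.

I will dissolve 80:20 DPhPC/DOPS in decane, paint the aperture and deliver the t-SNARE liposomes as usual. Then I will add one batch of nanodiscs per recording and compare the open times.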